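Dear student,

A hurried reader of ancient dental DNA might decide that a gum bacterium acquired its virulence genes lately. In fact, older samples more often include a related species that lacks them and is mistaken for it. The apparent evolution comes from a changing mixture.

Similarly, temperatures along plankton survey routes can stay flat for decades while the surrounding ocean warms. The explanation is unsettled, but the ships may gradually be visiting colder places. In either case, piling up observations won't help if the samples being compared represent different things.

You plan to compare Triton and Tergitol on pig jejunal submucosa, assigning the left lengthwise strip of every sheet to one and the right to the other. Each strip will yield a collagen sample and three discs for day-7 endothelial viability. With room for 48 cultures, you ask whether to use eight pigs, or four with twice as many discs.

Both options sample a different zone for each treatment, and replication only makes such a bias more precise. The sheet's smooth and wrinkled regions are your two species, and your strips are the shipping routes. Smooth tissue supports around 40 percentage points more viability, so you could confidently select the inferior detergent because it always received that side.

Matching collagen won't make those strips equivalent. Fortunately, unlike someone working with old records, you control the sampling. Separate the two regions by appearance and randomly allocate pieces of each to both detergents. That makes four combinations per pig, so 48 cultures will cover six pigs in duplicate. Average the duplicates, take the detergent difference within each region, and build your confidence intervals from the six animals.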